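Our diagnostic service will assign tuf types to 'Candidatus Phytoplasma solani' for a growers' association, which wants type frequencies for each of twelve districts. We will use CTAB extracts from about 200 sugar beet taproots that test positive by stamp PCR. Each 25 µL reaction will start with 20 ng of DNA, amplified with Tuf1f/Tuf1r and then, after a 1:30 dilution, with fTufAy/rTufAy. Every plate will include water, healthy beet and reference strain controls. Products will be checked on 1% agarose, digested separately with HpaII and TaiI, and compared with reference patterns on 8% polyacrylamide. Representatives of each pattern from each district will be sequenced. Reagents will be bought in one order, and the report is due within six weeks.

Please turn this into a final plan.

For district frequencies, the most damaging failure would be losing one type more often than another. Does amplifying one gene show that these extracts will amplify another? It shows that usable phytoplasma DNA is present, but every tuf result still depends on a single nested primer system, and reference strains cannot show how it performs on field roots. That part rests only on a small body of experimental data from beets. The standard system can leave four or five in ten stamp-positive roots untyped, for reasons not established, while other tuf primers usually rescue most of them. Our region may differ, and the first agarose gels will tell us, but by then the order will be spent.

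I would therefore buy a second system at the outset, fusAF1/tufBR1 followed by semi-nested fusAF2/tufBR1. Complete the standard PCRs in week two, and move faint or negative samples straight to the second system in week three, starting from the original extracts. Run HpaII and TaiI digests in week four against references amplified with matching primers. Sequence in week five, then report each district's frequencies, stating how many roots each system typed and how many failed both.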